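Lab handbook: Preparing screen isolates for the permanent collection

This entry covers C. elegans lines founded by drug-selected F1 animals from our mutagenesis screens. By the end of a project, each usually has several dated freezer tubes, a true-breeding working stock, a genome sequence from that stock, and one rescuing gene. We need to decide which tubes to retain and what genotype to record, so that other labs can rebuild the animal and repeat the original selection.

1. Retain the oldest unbackcrossed tube and sequence it with the parent. A founder can owe its survival to two heterozygous recessive mutations. Once one becomes homozygous and sufficient, an essential-gene partner can be purged, so true breeding and rescue cannot certify the founding genotype.

2. Record heterozygous as well as homozygous coding and splice variants, including those missing later. A declining partner may fall well below half the reads.

3. Rebuild the leading allele and challenge both zygosities at the screening dose. If one copy reproduces the founder's phenotype, record it as dominant and finish. This check matters because partner loss is sparsely documented.

4. Otherwise, map and knock down every candidate in wild type under selection. Partial RNAi can expose essential genes, although negative results clear none.

5. Score many double heterozygotes beside each single heterozygote, since survivors may be scarce and sickly. Record both genes if only the double survives.

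6. Deposit lethal or sterile alleles over a balancer and genotype a test thaw, because unbalanced alleles can disappear unnoticed.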